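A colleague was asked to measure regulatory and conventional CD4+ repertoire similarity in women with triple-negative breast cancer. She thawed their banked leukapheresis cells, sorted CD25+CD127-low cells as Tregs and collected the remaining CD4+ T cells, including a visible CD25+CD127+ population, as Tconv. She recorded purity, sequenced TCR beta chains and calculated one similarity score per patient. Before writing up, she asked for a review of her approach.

Her approach is appropriate. The placement of CD25+CD127+ cells becomes a concern when they come from breast tumor tissue. There they can express FOXP3, CTLA4, CCR8 and LAYN like activated Tregs and share many Treg clones, so they need a separate gate to avoid overstating overlap between lineages. Leukapheresis collects circulating blood cells, among which this phenotype mostly marks conventional memory or activated cells. The patients' diagnosis is no reason to apply the tumor expectation, and her two populations can stand.

She should finish with the ordinary checks.

1. She should confirm that the saved gates select live, single CD3+CD4+ cells and that the CD25 and CD127 boundaries were set consistently. Thawed samples often contain dead cells that bind antibodies nonspecifically.
2. She should retain productive TCR sequences, apply one clone definition throughout and divide each clone's count by the total for its tube.
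3. She should verify each score using the Morisita–Horn formula, 2Σ(ab)/(Σa² + Σb²). Here a and b are a clone's frequencies in Tregs and Tconv, and the sums cover all clones. Zero means no detected sharing, and one means identical frequencies.
4. She should add up the Treg frequencies of clones also found in Tconv, which tells readers how much of the Treg repertoire is involved.
5. She should compare shared clones with her purity records. An impurity of 1–3% is enough to put traces of a dominant Tconv clone in the Treg tube.
6. She should present patients individually, with sorted cell numbers, because small samples miss rare shared clones.

No further sort is needed. She can write up the scores as overlap between circulating Tregs and Tconv.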